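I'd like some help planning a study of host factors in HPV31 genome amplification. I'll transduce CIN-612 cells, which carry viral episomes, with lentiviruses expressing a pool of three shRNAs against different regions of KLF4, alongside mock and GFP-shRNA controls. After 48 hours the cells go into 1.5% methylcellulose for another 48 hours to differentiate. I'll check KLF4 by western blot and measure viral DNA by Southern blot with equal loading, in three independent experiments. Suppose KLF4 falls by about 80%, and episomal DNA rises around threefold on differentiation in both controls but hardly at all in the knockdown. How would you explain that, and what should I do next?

The threefold rise in both controls shows that methylcellulose triggered amplification and that neither transduction nor shRNA expression in itself prevented it. With equal loading and three experiments, losing that rise alongside 80% of the KLF4 is a convincing effect. If undifferentiated episome levels are similar across groups, the defect lies in amplification rather than short-term maintenance.

The main question is how it arises. KLF4 helps drive keratinocyte differentiation, and amplification depends on differentiation, so the cells may simply never reach a permissive state. KLF4 could also act on the viral regulatory region, and both routes could operate together. Either would still make it a host factor for amplification.

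The best explanation is that KLF4 is needed for efficient differentiation-dependent amplification of HPV31. Next, confirm specificity with the individual hairpins or an shRNA-resistant rescue, and blot the same lysates for involucrin and keratin 10. Then measure viral early and late transcripts and run KLF4 ChIP at the upstream regulatory region to look for a direct role.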